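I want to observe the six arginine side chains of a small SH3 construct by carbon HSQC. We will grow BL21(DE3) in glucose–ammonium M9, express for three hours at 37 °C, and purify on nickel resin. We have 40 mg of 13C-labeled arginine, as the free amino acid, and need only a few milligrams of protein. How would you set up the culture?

Your label will be competing with a version that the cells make themselves. In such cases, adding up what growth consumes can underestimate the dose, because the sum assumes that feedback silences synthesis and nothing is diverted. Here it would suggest spreading your stock through a liter, which could leave most of the protein's arginine unlabeled and your peaks faint.

Although arginine inhibits its own synthesis, incorporation can remain low up to about 40 mg/L, then rise steeply to over 85% at 80–120 mg/L. The reason is unsettled, and not every lab finds this, so test it on a 50 mL culture at 80 mg/L, measuring incorporation by intact mass against unlabeled protein. If it is high, grow 450 mL with the remaining 36 mg. Add the arginine at an OD600 near 0.6, and induce half an hour afterward.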